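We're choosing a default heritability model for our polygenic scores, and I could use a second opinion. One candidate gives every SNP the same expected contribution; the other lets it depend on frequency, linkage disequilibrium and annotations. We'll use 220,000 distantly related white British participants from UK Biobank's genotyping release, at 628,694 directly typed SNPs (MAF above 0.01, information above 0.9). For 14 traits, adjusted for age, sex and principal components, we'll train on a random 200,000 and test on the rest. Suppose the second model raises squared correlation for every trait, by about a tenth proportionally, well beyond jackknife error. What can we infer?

Your training and test sets come from one genotyping release, so they share its technical errors. For that to create the advantage, errors would have to correlate with the phenotype in both sets, and the second model would have to give the affected SNPs more weight. Errors unrelated to phenotype only add noise and cannot improve held-out prediction.

Such correlations are a real danger when cases and controls are genotyped separately. Here, genotyping was largely unrelated to trait values. The main exception is the UK BiLEVE subset, selected on lung function and smoking and run on a slightly different array, but that could hardly explain similar gains across all 14 traits. Common, directly typed SNPs passing quality control are also called very accurately, and both models receive exactly the same genotypes. Shared error is therefore not a credible source of this pattern.

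You can infer that letting expected heritability depend on frequency, linkage disequilibrium and annotations gives a better prior for prediction, shrinking effects less where real signal is likely and more elsewhere. The gain is modest but useful: an R² of 0.20 would become about 0.22, and one of 0.05 about 0.055, without recruiting anyone else. The comparison supports the three ingredients as a package, in this population and SNP set. With improvement for every trait, well beyond jackknife error, I would make the second model your default.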